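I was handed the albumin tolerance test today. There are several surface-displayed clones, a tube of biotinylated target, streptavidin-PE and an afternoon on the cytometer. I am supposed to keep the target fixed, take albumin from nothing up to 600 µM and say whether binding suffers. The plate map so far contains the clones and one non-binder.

What would no competition look like? I can't assume a horizontal line. That much albumin may boost fluorescence only where target is bound, so my non-binder would miss it, and the boost could cancel a real loss.

I'll add a row for an unrelated protein that recognizes our target but not albumin, covering every dilution. After background subtraction and display normalization, I'll compare fold changes from zero albumin. Matching that row suggests intact binding, and falling short suggests competition. The effect isn't widely established, so that row also tells me whether we have it.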